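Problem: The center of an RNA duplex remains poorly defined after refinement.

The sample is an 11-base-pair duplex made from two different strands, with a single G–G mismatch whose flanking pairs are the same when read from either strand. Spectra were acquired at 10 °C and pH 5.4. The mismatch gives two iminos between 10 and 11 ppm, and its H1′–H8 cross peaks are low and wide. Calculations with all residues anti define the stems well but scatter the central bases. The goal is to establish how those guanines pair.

The width of those cross peaks is the clue. A stationary anti guanine gives a weak but normally shaped peak. Broadening suggests that the guanines are exchanging syn and anti roles, which can hide the roughly tenfold stronger NOE expected from syn. Counting iminos will not settle the pairing, because cold acid preserves exposed iminos, and carbonyl-bonded ones resonate upfield too.

First, replace the starting model. Assume a Hoogsteen pair flipping between two orientations. The anti guanine bonds through its imino to its partner's O6 and through its amino to N7. The syn imino points into solvent.

Second, delete the mismatch's anti restraints and every distance taken from a broadened peak. Check for wide aromatic lines and additional neighboring iminos. Because these flanks are symmetric, assign the two mismatch iminos to the syn and anti states, each shared by both guanines. Asymmetric flanks could bias the populations.

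Third, stop the flipping. Resynthesize one strand with N1-methylguanosine at the mismatch, where it can fill only the role that needs no imino donation. You can also favor syn with 8-bromoguanosine.

Fourth, acquire an aromatic carbon–proton HSQC. Expect the methylated residue's C8 around 4 ppm downfield of anti guanines in the stems, and confirm that its H1′–H8 NOE rivals cytosine H5–H6. An unchanged C1′ shift does not rule out syn.

Fifth, verify that the trapped state was already present. Methylation should erase the syn imino and leave the anti and stem iminos almost where they were. If many move, do not transfer the analogue's geometry to the parent.

Sixth, refine the two orientations as separate structures. Let the syn nucleotide adopt trans α and γ with a C3′-endo pucker, and do not compress C1′–C1′ to the purine–pyrimidine Hoogsteen value.

Keep the model provisional until these checks pass, since trapping has been demonstrated in few duplexes. Do not extend it to loops, to A–G, which can be anti–anti, or to A–A, which often lacks stable bonds. Opposite a pyrimidine in an RNA helix, an N1-methylated purine generally just disrupts pairing.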